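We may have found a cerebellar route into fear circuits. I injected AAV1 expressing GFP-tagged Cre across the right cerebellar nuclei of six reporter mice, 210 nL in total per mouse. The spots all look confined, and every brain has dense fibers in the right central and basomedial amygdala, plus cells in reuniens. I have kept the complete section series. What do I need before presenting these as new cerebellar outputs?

First exclude parabrachial infection. Virus can reach that nucleus in every mouse despite confined spots, probably along the superior cerebellar peduncle, and it projects to both your regions. Inspect the entire right parabrachial nucleus, including its external lateral part. At matched settings, compare its nuclear GFP with the injection core and ventrolateral thalamus. As a rough guide, core-like brightness means direct infection. Substantial infection, or amygdala labeling as dense as yours, warrants exclusion. Repeat with smaller, dorsal injections, and call both projections unresolved until retrograde tracing confirms them.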